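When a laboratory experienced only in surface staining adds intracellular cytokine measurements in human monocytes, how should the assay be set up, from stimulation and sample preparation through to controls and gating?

Start with fresh PBMCs, LPS and brefeldin A, reading TNF and IL-6, and get that working in three healthy donors before expanding the panel.

- Stimulate one million cells in 200 µL RPMI with 10% low-endotoxin serum, using 100 ng/mL LPS for four to six hours at 37°C. Add brefeldin A at 5 µg/mL within the first hour, since it traps TNF better than monensin. Use polypropylene or low-attachment plates because activated monocytes stick.

- Harvest with cold PBS containing 2 mM EDTA. Apply a fixable viability dye in protein-free PBS, block Fc receptors, and stain for CD14, CD16, HLA-DR and a CD3/CD19/CD56 exclusion channel.

- Fix in 2 to 4% formaldehyde for 15 to 20 minutes. Stain with titrated cytokine antibodies for 30 minutes in saponin buffer and wash twice in that buffer, because permeabilization is reversible. Resuspend in ordinary staining buffer. A commercial kit is easiest, but check that your surface stains survive it.

- Include unstimulated cells with brefeldin A and an LPS positive control for every donor. Add fluorescence-minus-one controls during setup, and put compensation controls through the same fixation.

- Gate on time, singlets, live cells and generous scatter, since fixation shifts it, then on lineage-negative HLA-DR-positive monocytes using CD14. CD16 falls with stimulation, making subset assignments unreliable. Set cytokine gates against the unstimulated sample, collect at least 10,000 monocytes, and report background-subtracted percentages alongside fluorescence intensity.

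Most healthy monocytes should become TNF-positive. High unstimulated signal suggests endotoxin or rough handling, while a weak response points to the LPS, brefeldin timing or permeabilization. If background persists, check whether human IgG plus a commercial Fc blocker lowers it, since one blocker may leave nonspecific binding that fluorescence-minus-one controls cannot reveal.

Whole blood is a good alternative when samples are small or minimal handling matters, provided you use heparin, as EDTA suppresses responses. Frozen PBMCs suit batched studies, with a consistent rest of about two hours after thawing. If you later add IL-10, run a separate 18 to 24 hour stimulation with brefeldin A only for the final four to six hours.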